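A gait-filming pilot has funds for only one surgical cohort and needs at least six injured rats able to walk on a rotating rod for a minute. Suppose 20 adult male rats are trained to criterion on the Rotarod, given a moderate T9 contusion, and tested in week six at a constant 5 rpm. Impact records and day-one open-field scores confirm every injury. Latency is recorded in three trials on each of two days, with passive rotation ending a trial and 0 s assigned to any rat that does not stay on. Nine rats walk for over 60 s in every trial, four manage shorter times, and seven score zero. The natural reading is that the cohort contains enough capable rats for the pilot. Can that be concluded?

The requirement is a count: at least six injured rats must be able to walk on the rod for a minute. A cohort meeting it would show six or more animals repeatedly exceeding 60 s, and nine do. The remaining task is to see whether four or more of those nine could have qualified falsely.

A missed or failed contusion would produce a good walker that was not really injured. However, impact records and day-one open-field scores confirm every injury, mechanically and functionally. The nine may have more spared tissue than the rest, but they are still injured rats.

A rat could also accumulate time by clinging to the rod and riding around it. Passive rotation ends the trial, so this cannot explain the long latencies. Heavy reliance on the forelimbs is possible after a thoracic injury, and latency does not establish normal hindlimb coordination. Yet the animals are described as walking, and the requirement does not specify normal gait. How they accomplish the task is what the filming would examine.

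Luck is not a plausible explanation either, because each of the nine passed all six trials across two days. By week six, recovery from a moderate contusion has generally levelled off, so the performance is unlikely to be a passing phase.

The seven zeros may mix inability with refusal, and they would complicate a mean latency or an estimate of typical recovery. They cannot inflate the number of successful walkers, however. Any misclassification among them, or among the four with shorter times, could only mean that more rats are capable.

Finally, nine out of 20 is an imprecise estimate of the success rate and would not guarantee six in a different cohort. The claim concerns this cohort, in which the capable animals are counted directly.

The conclusion therefore holds. On these results, the cohort contains nine injured rats able to walk for a minute at 5 rpm, three more than required, and the pilot can proceed with them.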